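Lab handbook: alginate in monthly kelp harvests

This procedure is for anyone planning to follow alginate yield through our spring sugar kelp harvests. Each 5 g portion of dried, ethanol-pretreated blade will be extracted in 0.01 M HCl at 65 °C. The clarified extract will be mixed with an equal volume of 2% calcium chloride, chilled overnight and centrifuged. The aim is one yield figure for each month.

Your first instinct will be to weigh the pellet, but our bet is that this reads high. Such pellets measure around a twentieth mannuronic acid or less, with more fucose than that. We suspect calcium drags fucoidan down too.

1. Precipitate three replicates and wash half of each pellet, to see what washing removes.
2. Measure dry mass and ash, because minerals count towards the weight.
3. Add four volumes of ethanol to the supernatant and dry the precipitate, because some alginate escapes calcium.
4. Measure fucose, mannuronic acid and guluronic acid in solids and supernatants, since alginate contains both acids.
5. Hydrolyse a known alginate in the same run, so you can correct for losses.
6. If pellets stay alginate-poor or uronic acids stay dissolved, our first try is to sum both precipitates' yields, each calculated as 100 × dry mass × recovery-corrected total uronic acid fraction × 0.907 ÷ dry kelp mass. The factor converts free acids to polymer.

Adopt monthly weighing only if washed pellets are essentially calcium alginate and the liquid retains little.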